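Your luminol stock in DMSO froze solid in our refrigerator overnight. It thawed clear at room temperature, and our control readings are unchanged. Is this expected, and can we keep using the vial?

Yes, that is expected, and you can keep using the vial. DMSO freezes at about 18.5 °C, so it normally goes solid in a refrigerator and can even do so in a cool room. A clear solution and unchanged control readings are good evidence that the luminol is fine.

Let the vial thaw completely and reach room temperature before opening it, because DMSO readily absorbs moisture from the air. Then vortex it briefly, since a partly thawed or unmixed stock can be uneven in concentration.

If you will be using it for more than a week or two, divide it into single-session aliquots and keep them tightly capped at −20 °C, in amber tubes or foil to protect them from light. Small aliquots also thaw much faster. You would only need to replace the stock if crystals remain after warming and mixing, or if your blanks rise or your positive control signal falls.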